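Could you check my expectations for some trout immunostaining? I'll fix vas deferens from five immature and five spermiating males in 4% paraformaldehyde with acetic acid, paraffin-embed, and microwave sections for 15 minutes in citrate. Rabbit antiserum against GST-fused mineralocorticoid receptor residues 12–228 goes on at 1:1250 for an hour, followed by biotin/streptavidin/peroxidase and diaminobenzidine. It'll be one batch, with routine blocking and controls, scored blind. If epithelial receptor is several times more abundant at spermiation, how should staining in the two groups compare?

Let's ask what this method, worked out mostly on mammalian tissue, needs from a trout duct. It needs protein that can be fixed and retrieved, an antibody that recognises it, and little background from the detection system. Aldehyde cross-linking and citrate retrieval work on fish protein in the same way. The acetic acid helps preserve nuclei, and a polyclonal against over 200 residues offers many chances for epitopes to survive. The receptor's N-terminus varies between species, so I am taking the immunogen to be the trout sequence. That variability then helps us, because this region is also very different in the glucocorticoid receptors.

Streptavidin detection also relies on the tissue having little accessible biotin, and microwaving can unmask it. Could a more active spermiating epithelium turn brown for that reason alone? It would need enough biotin to rival the receptor signal. That is a familiar problem in liver and kidney, but we have no particular reason to expect such levels in this duct, and the no-primary control at each stage would expose it. Peroxidase activity in nucleated fish red cells is handled by the routine block and lies outside the epithelium anyway.

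We also need comparable structures to score. At spermiation the duct is distended with milt and its epithelium changes shape, so total brown area would partly measure anatomy. But the lining remains easy to distinguish from sperm, and if we judge intensity within epithelial cells, shape is unlikely to conceal a severalfold difference.

So we expect clearly stronger epithelial staining in the five spermiating males, with weaker or barely detectable staining in the five immature fish. It may be nuclear, cytoplasmic or both. Your single batch supports that ranking, but amplified diaminobenzidine staining is not linear, so several times more receptor need not look several times darker.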